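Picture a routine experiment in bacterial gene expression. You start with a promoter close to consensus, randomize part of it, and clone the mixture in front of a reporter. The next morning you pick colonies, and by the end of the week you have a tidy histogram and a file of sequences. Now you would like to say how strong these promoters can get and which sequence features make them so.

Build two control libraries beside the real one, because they let you see what never grew. Give the first a suboptimal spacer length so its activity is low. In the second, put the randomized region in a context without promoter boxes. Use matching DNA amounts and competent cells, and replicate the assemblies.

Why bother? A very strong promoter can stop its cell from making a colony. You may lose most of your variants and still get that tidy histogram, and no amount of picking brings them back.

Next, count. Your library's yield divided by the control yield estimates survival. A gap larger than the variation between replicates points to selection.

Then sequence a few dozen clones from each library. For k specified bases at a fixed position, chance gives one over four to the k, and the promoterless library tells you whether synthesis skewed that figure. Simply comparing bright clones with dim ones hides anything they both needed to survive.

Now rebuild with a different translation strength, recloning your best promoter as a reference. If stronger promoters turn up only when translation is weaker, protein burden was limiting. If the ceiling stays put, it may still be false, because the harm could come from transcription or the RNA.

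After that, fix each enriched motif in an otherwise random library and measure its effect. It may be common because it turns the promoter down. Even the extended −10 motif, which helps poor promoters, can reduce output alongside consensus boxes, probably by hindering polymerase escape.

If you find selection and need the whole range, try repression until measurement, a single-copy construct or an unrelated reporter. These are unproven remedies, so accept one only when counts and sequences approach your controls. Meanwhile, report your top value as a lower bound. The evidence rests on one host, vector and reporter, so check your own system. If it matches the controls, use ordinary statistics.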